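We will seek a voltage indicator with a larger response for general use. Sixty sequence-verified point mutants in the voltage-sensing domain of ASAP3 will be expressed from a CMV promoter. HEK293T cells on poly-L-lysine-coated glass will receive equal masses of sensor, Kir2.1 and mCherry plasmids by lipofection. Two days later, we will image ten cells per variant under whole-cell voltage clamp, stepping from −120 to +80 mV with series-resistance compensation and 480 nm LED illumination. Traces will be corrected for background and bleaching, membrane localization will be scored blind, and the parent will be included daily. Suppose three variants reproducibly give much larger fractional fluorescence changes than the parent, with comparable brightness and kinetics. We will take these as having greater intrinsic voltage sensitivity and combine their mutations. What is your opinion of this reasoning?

Let's write the measurement as a fraction, with the fluorescence change on top and baseline fluorescence underneath. A mutation could improve it by leaving less unresponsive protein inside the cell. Localization scoring and comparable brightness make a gross trafficking explanation less likely, though they cannot exclude a modest contribution. Background and bleaching are corrected, and the daily parent covers drift in the rig. Little mCherry signal should enter a properly filtered green channel.

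A mutation could also slide the response curve along the voltage axis, changing the baseline without making the response steeper. Our steps span 200 mV, however, so the planned recordings should let us distinguish a shifted midpoint from a larger response.

That leaves Kir2.1, which is in every cell but will not accompany the sensor in general use. It gives HEK cells a negative resting potential, something the clamp already supplies during recording. Its large inward currents can cause voltage errors, but compensation reduces those, and they should affect parent and mutants similarly. We cannot assume the same for effects on the sensor itself. For two days, each variant folds and traffics in a hyperpolarized cell beside a heavily expressed membrane protein. Mutations in the voltage-sensing domain could alter its stability at that potential, or its association with the channel. Equal plasmid masses and a daily parent would not remove an advantage that depends on both the mutation and Kir2.1. Such dependence is only a possibility, but this design never tests it, and the word intrinsic requires that it be absent.

I am fairly confident that these are better responders under the screening conditions, and less sure that the advantage belongs to the sensors alone. Before combining mutations, I would add one check: we patch the three variants and the parent without Kir2.1, comparing full fluorescence-voltage curves from membrane pixels. If the advantage survives, we go ahead with the combinations, recognizing that mutations acting on the same voltage-driven movement may not add together.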